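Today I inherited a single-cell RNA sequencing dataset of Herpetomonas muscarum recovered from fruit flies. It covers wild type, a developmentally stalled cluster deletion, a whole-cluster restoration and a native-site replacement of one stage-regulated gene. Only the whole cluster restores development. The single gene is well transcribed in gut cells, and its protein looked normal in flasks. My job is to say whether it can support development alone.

Trypanosomatid RNA counts cannot establish that protein is present, because regulation is mostly post-transcriptional. Normal protein in flasks cannot establish it for flies either. I need immunofluorescence on gut-derived cells, comparing the single-gene and whole-cluster lines within stages assigned by shape, with gut-derived deletion cells defining background. Only properly timed, properly located protein at comparable levels would justify "insufficient." Absence from a normally expressing stage would implicate the construct. If that stage never forms, absence could be cause or effect. Until I see protein, sufficiency stays open.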